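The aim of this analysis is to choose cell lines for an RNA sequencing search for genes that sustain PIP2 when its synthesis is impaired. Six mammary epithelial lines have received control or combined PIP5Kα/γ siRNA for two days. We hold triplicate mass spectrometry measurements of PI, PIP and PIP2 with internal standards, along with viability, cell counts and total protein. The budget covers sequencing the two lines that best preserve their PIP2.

A ratio to PI tracks abundance only while PI per cell holds steady, and this knockdown can lower PI without harming viability. A line losing PI and PIP2 equally would therefore rank as well preserved, with its inflated PIP/PI suggesting substrate buildup. How widely this happens is unknown, so every line will be checked before ranking.

1. We will compare PI, divided only by its internal standard, between identically seeded knockdown and control cultures, using counts and protein to account for cell number.
2. A line will be ranked on PIP2/PI only if the confidence interval for PI excludes any shift that would alter its selection.
3. For other lines, we will calculate standard-corrected PIP2 per cell. Detecting a fractional loss d with 80% power requires roughly 16 × (CV/d)² replicates per group, so triplicates resolve a 20% loss only if the control coefficient of variation (CV) is below about 9%.
4. Unresolved lines will be labeled undetermined and retested with a 30-minute pan-PIP5K inhibitor dose series, including a fresh PI check.

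Only lines with demonstrably maintained PIP2 after knockdown will be sequenced.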